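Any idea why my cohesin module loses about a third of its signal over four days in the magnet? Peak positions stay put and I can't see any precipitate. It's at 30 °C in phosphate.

My best bet is slow aggregation into species too large to see by NMR but too small to cloud the tube. That removes signal without moving peaks. In order, I'd consider:

1. Soluble aggregates or material stuck to the glass. Spin the sample hard, measure A280 and run analytical size exclusion. An early peak indicates aggregates, while lower A280 indicates deposited protein. Try 20 to 25 °C, half the concentration, or 50 mM each of arginine and glutamate. If there are free cysteines, check a nonreducing gel and add 1 mM TCEP.
2. Instrument drift or a bubble. This is the quickest to exclude, so do it first. Inspect the tube, retune, reshim, recalibrate and repeat the original spectrum. If the signal returns, the protein is fine.
3. Proteolysis or microbial growth. This usually adds sharp peaks near 8 ppm and smaller bands on a gel. Add protease inhibitors and 0.02% azide, and consider another purification step.

Before the next long run, hold small aliquots in the candidate conditions for four days and compare their monomer content. Record a short HSQC between long experiments to track any loss. If nothing helps, use a fresh sample every two days and shorten experiments with nonuniform sampling. Your existing data should still be fine for assignments, though the decay would bias relaxation measurements.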